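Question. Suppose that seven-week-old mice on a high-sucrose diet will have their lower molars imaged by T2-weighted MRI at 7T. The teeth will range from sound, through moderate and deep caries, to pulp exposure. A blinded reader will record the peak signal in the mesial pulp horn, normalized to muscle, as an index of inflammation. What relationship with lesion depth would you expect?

Model answer. The index assumes that the chosen site is unremarkable in health and brightens steadily with disease. Wherever normal tissue already shows a sign, finding that sign says little, and a small pathological addition may be invisible.

Here the sign is high T2 signal and the site is the horn. In young rats, sound horns are nearly always bright, possibly in response to cusp wear. If mice are similar, which needs checking, the index will make healthy teeth seem inflamed and may rank the worst teeth as the mildest.

I would therefore tentatively predict little change across unexposed teeth, and a fall at exposure. That shape comes from what is known in rats: a bright horn is no evidence of early pulpitis, advancing inflammation widens the bright area without detectably raising its peak, and severe inflammation at an exposure appears as a dark zone. To test this in mice, map horn brightness in sound animals of the same age, stage lesions by micro-CT, and compare spread and dark zones across adjacent slices with matched histology.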